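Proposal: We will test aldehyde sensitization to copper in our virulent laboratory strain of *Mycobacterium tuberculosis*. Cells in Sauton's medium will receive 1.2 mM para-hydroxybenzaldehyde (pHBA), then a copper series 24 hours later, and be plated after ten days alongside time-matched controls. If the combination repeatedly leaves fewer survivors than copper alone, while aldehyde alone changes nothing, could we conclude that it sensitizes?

Review: I paused over the single interval, since a default misleads when it lies far from where a candidate works. In gene prediction, the customary length of DNA flanking the training genes can handicap one program while sparing another. Pretreatment would likewise misrepresent methylglyoxal, which protects these bacteria when given before copper although it sensitizes when given with it.

However, this proposal concerns only pHBA, and a 24-hour lead in this medium is its supported sensitizing schedule. Its apparent protective effect belongs to simultaneous addition, which is not proposed. The conclusion would therefore be sound. Run the experiment as written, and report that outcome as sensitization to copper by a 24-hour pHBA pretreatment in culture.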